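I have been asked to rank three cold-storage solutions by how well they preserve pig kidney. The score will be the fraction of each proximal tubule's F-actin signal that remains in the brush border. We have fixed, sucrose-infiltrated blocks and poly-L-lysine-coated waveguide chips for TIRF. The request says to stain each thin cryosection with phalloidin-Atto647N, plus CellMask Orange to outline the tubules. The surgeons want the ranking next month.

On a waveguide, phalloidin used with CellMask leaves dense bright spots that phalloidin alone does not. My score would read those as actin displaced from the brush border, so a good solution could rank badly. Ordering the Atto565 conjugate won't help, since it does the same.

I only need matching tubules, so I'll put neighboring sections on two chips. Both get three 10-minute PBS washes at 37 °C to clear the sucrose-methylcellulose. One then gets phalloidin at 1:100 and the other CellMask at 1:2,000, in PBS for 15 minutes at room temperature, with no shared liquid. After washing, I'll add Sytox Green to both for nuclear landmarks.

CellMask also coats the chip, so I'll illuminate through the waveguide until that background levels off before recording membranes. Every score will come from regions drawn on the phalloidin section itself.

The evidence for the spots is only qualitative, and I have no correction factor. Before ranking anything, I'll check that the bare waveguide is clean. Spots there would send me looking for another cause.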